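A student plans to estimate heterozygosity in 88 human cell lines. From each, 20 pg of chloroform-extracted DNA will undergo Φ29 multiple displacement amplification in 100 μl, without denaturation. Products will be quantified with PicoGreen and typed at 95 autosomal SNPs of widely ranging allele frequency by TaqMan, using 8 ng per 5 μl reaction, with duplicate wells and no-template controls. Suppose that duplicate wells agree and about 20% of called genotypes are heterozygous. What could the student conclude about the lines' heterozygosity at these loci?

I start by converting 20 pg into genomes: about three diploid cells, or three copies of each allele. Random sampling alone omits a given allele roughly 5% of the time, so about one heterozygote in ten loses an allele before amplification. Tube walls may adsorb more.

What does the handling add? Chloroform extraction leaves DNA largely double-stranded, so without denaturation, primers depend on occasional openings and nicks. Whichever copy starts first gains a large lead. Nanogram inputs would average this out, but three copies cannot. TaqMan then reads strongly skewed heterozygotes as homozygotes or leaves them uncalled. Miscopying worries me little, because Φ29 proofreads.

PicoGreen measures yield, including nonspecific product, and taking 8 ng cannot restore lost alleles. Duplicate wells share the same amplified DNA, so they repeat its errors.

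I would conclude that 20% probably underestimates the lines' heterozygosity substantially, through allele dropout across the panel. Rare alleles and real loss of heterozygosity in culture could also lower it, so the true value cannot be recovered from these calls. The student should type unamplified DNA, or amplify roughly 10 ng or more and validate a subset against unamplified material.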